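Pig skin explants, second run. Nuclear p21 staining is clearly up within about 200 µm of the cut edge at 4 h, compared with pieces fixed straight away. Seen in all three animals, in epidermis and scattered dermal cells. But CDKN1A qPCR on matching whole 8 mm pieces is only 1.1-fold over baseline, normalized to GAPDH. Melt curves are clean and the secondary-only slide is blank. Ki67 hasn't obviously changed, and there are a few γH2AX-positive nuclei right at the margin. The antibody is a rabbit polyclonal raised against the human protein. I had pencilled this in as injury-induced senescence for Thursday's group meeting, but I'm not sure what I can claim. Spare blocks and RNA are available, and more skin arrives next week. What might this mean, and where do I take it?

You can claim a rapid, local rise in p21 staining after cutting, in three of three animals. It could be the start of senescence, but 4 h cannot distinguish that from a reversible stress response. Ki67 wouldn't be expected to fall yet, and the γH2AX could be direct blade damage.

The flat qPCR fits with your staining. Skin stores CDKN1A mRNA, and edge cells can make p21 from it within about 90 minutes without new transcription. That may not hold in every preparation, so check it with the inhibitors below. Dilution could also hide a real mRNA rise. A 200 µm rim is about 10% of an 8 mm disc, so a twofold rise there gives just 1.1-fold overall. Protein stabilization is another possibility. Cross-reactivity also remains open, because a secondary-only slide doesn't test the primary.

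Before Thursday, plot the percentage of positive nuclei against distance from the edge for each animal, and stain spare sections with a second, pig-reactive p21 antibody. Rerun the RNA with two more reference genes, such as RPL4 and TBP, though that won't overcome dilution. Order a pig CDKN1A in situ probe too, since your blocks can show directly whether mRNA is already there at time zero and whether it rises in the rim.

Next week, collect at 0, 1, 2, 4, 24 and 72 h, extracting the outer 0.5 mm and the center separately. Strips are easier to trim than discs. For the 4 h point, add vehicle, actinomycin D (about 5 µg/ml) and cycloheximide (about 50 µg/ml) arms. Pretreat for an hour, then make a fresh cut to score, and confirm the transcription block by loss of FOS induction. If both drugs prevent the rise, it probably needs transcription. If only cycloheximide does, as I'd expect, existing mRNA is enough, and a chase can then test stabilization.

For senescence, look for persistent p21, EdU exclusion, lamin B1 loss and IL6 or CXCL8 induction, with cleaved caspase-3 to exclude dying cells. Freeze some tissue for SA-β-gal, which won't work on paraffin. For now, I'd title the slide "Rapid p21 response at the wound edge."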